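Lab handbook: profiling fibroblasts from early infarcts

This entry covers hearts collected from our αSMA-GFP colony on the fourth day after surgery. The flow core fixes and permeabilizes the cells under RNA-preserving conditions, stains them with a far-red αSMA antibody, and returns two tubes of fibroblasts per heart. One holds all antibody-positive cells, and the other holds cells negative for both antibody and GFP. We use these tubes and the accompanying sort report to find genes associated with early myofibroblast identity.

Compare the two tubes as labeled. Early harvests cause trouble when GFP alone assigns the groups, because the reporter can miss most cells that already contain αSMA and send them into the negative tube. Here the protein stain assigns the groups, so a myofibroblast that has not turned green still reaches the positive tube. There is no reason to delay the harvest or correct for reporter sensitivity.

1. Read the sort report. Confirm that dead cells, doublets, and immune, endothelial and mural cells were excluded. Mural cells matter particularly because they contain αSMA without being myofibroblasts.

2. Look over the usual staining controls. The fluorescence-minus-one sample and identically processed uninjured fibroblasts show whether the antibody threshold sits above background.

3. Extract RNA with a kit suited to fixed cells, handling both tubes from a heart together. Ordinary extraction can give poor yields after fixation, and paired handling keeps batch effects apart from cell identity.

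4. Measure RNA amount and fragment size. Recovery from fixed cells varies, so check it before paying for libraries.

5. Review the post-sort αSMA signal and measure Acta2 RNA in both fractions. This routine identity check catches swapped tubes and sorting errors.

6. Prepare all libraries with one fixation-compatible method and sequence them to similar depth. Unequal treatment could otherwise look like a biological difference.

7. Test differential expression with animal and fraction in the model, and control the false discovery rate. The two tubes from each heart form a pair, and the animal is the unit of replication.

8. Report the result as αSMA-protein-positive versus αSMA-protein-negative fibroblasts at day 4, noting that green cells were excluded from the negative group. This tells readers exactly which populations were compared.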